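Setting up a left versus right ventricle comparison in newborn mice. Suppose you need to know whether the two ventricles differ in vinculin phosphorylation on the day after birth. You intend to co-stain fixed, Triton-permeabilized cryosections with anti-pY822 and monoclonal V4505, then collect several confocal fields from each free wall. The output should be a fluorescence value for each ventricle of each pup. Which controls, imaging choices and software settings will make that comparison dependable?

What to expect: The two vinculin channels will look different. V4505 labels adhesions, and most pY822 staining forms puncta in the cytoplasm. These puncta are absent from newborn hearts with the non-phosphorylatable Y822F mutation, which shows that they depend on that residue of vinculin.

What goes wrong: A routine pipeline finds the total protein and measures phosphorylation inside its outline. Here that discards much of the specific staining. Cropping to junctions or erasing unmatched specks causes the same loss.

What to do:

1. Process age-matched homozygous Y822F sections with your samples to establish nonspecific staining. If you cannot get them, treat an adjacent section with phosphatase and compare it with a buffer-only section. That substitute tests whether staining needs phosphate, although it does not identify the protein.

2. Include each primary antibody alone to reveal bleed-through, and omit the primaries from another section to reveal background.

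3. Label cardiomyocytes with a separately detectable alpha-actinin antibody, or label junctions with N-cadherin.

4. Frame complete cells in both ventricles. Use identical, nonsaturating settings for samples and controls.

5. Make thin confocal projections and examine each channel before the merge, where bright adhesions can distract from small puncta.

6. Set the pY822 threshold from the negative controls and apply it throughout the batch. Turn off any filter that requires overlap with V4505.

7. Outline cells to include their cytoplasm and junctions. Subtract background, add up the pY822 intensity above threshold, and divide by the outlined area. Do not divide by V4505 pixel by pixel, because that ratio is not the proportion of vinculin phosphorylated.

8. Average the fields for each ventricle, then compare the left and right whole-cell values as pairs within each pup.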